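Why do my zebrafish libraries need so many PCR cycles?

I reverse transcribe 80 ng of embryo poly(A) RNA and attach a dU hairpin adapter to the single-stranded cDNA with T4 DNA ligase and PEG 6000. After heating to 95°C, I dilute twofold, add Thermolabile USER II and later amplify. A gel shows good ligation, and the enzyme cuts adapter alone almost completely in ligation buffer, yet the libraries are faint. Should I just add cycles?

Best answer: Good ligation followed by weak amplification is what you get when most hairpins stay closed. USER II cuts free adapter well in ligation buffer, but opens only about a tenth of the ligated product in a finished, heated reaction. Your control therefore misses the problem, whose exact cause is unknown. Closed hairpins amplify poorly, and extra cycles are unlikely to recover the lost diversity.

Purify before you digest. Bring the cooled 20 µL ligation to 50 µL with water, clean it on a silica column that retains short single strands, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate for 15 minutes at 37°C, and column-purify again. Expect to lose about a tenth per column while opening most of what remains. Then retitrate your cycles.

Make sure the dU sits in the stem, which cuts better than the loop. These expectations rest on model oligonucleotides, so check by taking a defined-length mimic through everything, including heating, and comparing digested and undigested samples on a denaturing gel.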